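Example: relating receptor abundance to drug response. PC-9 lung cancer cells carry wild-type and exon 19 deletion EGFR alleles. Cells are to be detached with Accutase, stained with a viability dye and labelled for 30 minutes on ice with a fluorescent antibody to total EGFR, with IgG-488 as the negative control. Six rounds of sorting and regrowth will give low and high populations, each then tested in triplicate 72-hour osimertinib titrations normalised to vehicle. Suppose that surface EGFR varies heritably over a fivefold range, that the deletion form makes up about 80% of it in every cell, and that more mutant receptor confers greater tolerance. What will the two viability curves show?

The antibody recognises both wild-type and deletion EGFR, so we should first ask whether sorting on total receptor also sorts on the mutant form. It could fail to do so if bright cells owed their extra signal to wild-type protein. Here, however, the deletion form is about 80% of the total in every cell, so a cell with five times the surface EGFR also has five times the mutant receptor.

Because the variation is heritable, six rounds of sorting and regrowth should give populations that stay distinct through a 72-hour assay. Normalising each to its own vehicle control puts both on the same starting scale. The high population carries more mutant receptor and, by our assumption, tolerates more drug, although a fivefold range in receptor need not produce a fivefold difference in response.

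Both curves will fall as osimertinib rises, but the EGFR-high curve will lie to the right of the EGFR-low curve, with greater viability at intermediate doses and a higher IC50.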